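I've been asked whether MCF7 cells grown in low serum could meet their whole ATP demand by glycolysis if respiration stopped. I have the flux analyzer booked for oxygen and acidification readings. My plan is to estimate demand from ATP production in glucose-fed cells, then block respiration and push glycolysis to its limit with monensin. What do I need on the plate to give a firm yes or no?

The answer depends on the gap between capacity and demand, so I need to know how much of the capacity is open to doubt. Under these drugs, MCF7 cells given no sugar can still show about a sixth of the glucose value after the standard corrections. Counting all that acid as glycolysis could tip a close call. I'll measure this floor in my own low-serum cultures.

1. I'll lay out wells for 10 mM glucose, wells for 2 mM glutamine alone, and blanks without cells.

2. Everything gets 25 minutes of starvation, then fuel, then 1 µM rotenone with 1 µM myxothiazol, and lastly 100 µM monensin.

3. I'll calculate demand, D, from the pre-drug glucose readings in the ordinary way. The floor belongs to the drug-treated state, so nothing comes off D.

4. I'll compare glutamine wells with blanks after monensin. A quiet baseline won't reassure me, because those wells read about zero beforehand even when a floor follows. If they still match the blanks, the cells are attached and the glucose wells have responded, the standard capacity will do.

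5. If they clearly exceed the blanks, I'll report their apparent capacity, F, alongside the glucose capacity, G, and G − F. Total capacity and flexibility get both versions too. G − F is only a what-if figure, since I don't know that glucose wells share the signal, and I might be removing real glycolysis.

6. I'll set G − D against F. If the surplus is much larger than the floor, my answer is yes, because it survives losing the entire floor.

7. If the margin is slim or the answer flips, I'll measure lactate release and proton production across one post-drug interval in both sets of cells. Roughly one lactate per proton means I keep the value. A clear surplus of acid comes out of those wells' capacity.

In that close case, I'll report both estimates and give my yes or no from the capacity that lactate supports.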